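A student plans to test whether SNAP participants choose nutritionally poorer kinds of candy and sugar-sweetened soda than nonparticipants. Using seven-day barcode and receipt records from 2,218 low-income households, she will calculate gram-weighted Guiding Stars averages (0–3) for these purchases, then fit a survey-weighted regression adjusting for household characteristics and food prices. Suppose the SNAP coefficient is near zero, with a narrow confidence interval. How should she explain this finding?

I first want to know how much this outcome can vary. Guiding Stars credits things such as fibre, vitamins, minerals and whole grains, and debits added sugar, sodium and unhealthy fats. A product has to clear a threshold to earn even one star, and everything below that threshold gets zero. Regular soda has roughly 10 g of sugar per 100 ml with almost nothing to offset it. Candy is commonly around half sugar or more, often with saturated fat. Essentially all of these purchases will score zero.

Now I set two households side by side. One buys a moderately sweetened soda and chocolate-covered nuts, while the other buys a much sweeter soda and pure sugar sweets. Their choices differ nutritionally, but both will probably average zero. Could an occasional starred item rescue the comparison? Gram weighting works against it, because one two-litre bottle weighs about as much as forty candy bars. Even a 50 g one-star item bought alongside that bottle would lift the average only to about 0.02.

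That makes the coarseness of the scale decisive. Participants cannot score lower than nonparticipants who are already at the bottom. The coefficient will be near zero whether or not they choose poorer products, and the interval will be narrow because there is almost no variance. Having 2,218 households, survey weights and covariates cannot restore distinctions that the score discarded.

I would have her explain the result as a floor effect that leaves her question unanswered, and avoid claiming that the groups choose equally nutritious candy and soda. She should tabulate the share of items and households scoring zero, then use the barcodes to compare continuous measures, such as added sugar per 100 ml of soda and sugar and saturated fat per 100 g of candy, analysing the two categories separately.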